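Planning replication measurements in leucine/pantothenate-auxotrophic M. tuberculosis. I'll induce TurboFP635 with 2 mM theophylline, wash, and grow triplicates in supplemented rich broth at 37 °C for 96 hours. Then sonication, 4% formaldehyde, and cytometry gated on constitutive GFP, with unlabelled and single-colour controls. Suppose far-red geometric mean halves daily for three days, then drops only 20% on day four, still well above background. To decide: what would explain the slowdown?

After washout, existing TurboFP635 is shared between daughters, so each halving represents about one generation. Daily halving fits the usual M. tuberculosis doubling time in rich broth. A 20% fall represents log2(1/0.8), or about 0.3 generations, equivalent to a doubling time of roughly three days.

Could protein degradation be distorting this? It would add to signal loss, so steady degradation cannot produce a slowdown. Even if the entire day-four fall were degradation, the first three days would still reflect about 0.7 generations daily, and the drop in replication would be a complete stop. Fluorescent proteins of this kind are also generally long-lived. The signal remains well above background, so the detection floor does not explain the flattening.

The best explanation is that replication really slows on day four, after about three generations and a roughly eightfold increase in biomass. The cultures are most likely leaving exponential growth as nutrients, supplements or oxygen become limiting.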